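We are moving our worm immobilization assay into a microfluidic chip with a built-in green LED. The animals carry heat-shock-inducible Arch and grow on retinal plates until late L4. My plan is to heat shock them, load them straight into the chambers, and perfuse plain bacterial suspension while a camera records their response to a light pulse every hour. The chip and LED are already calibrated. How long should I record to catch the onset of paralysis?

Add 500 µM all-trans-retinal to the perfused bacteria and shield the reservoir from light, or there will probably be no onset to catch. Stored free retinal seems to give out within roughly 6 hours, well before Arch reaches full activity at roughly 12. With supplementation, record for 24 hours and expect about half to respond near hour 9. You can then switch to plain suspension, because loaded Arch works for at least another day. These estimates come from limited work on plates, so check delivery against worms kept on retinal plates.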